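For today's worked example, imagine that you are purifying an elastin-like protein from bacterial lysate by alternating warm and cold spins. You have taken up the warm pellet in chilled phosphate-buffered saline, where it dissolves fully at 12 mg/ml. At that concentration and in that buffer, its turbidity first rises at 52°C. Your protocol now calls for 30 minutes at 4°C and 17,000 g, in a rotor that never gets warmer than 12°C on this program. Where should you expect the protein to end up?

The usual approach is to spin for the full half hour and keep the supernatant, and its weakness is that anything able to settle goes down with the debris, product included. That matters for a hydrophobic elastin-like protein that starts aggregating near 4°C in water. Its transition covers a range of temperatures, so most of it can stay up while a portion pellets, and that portion grows with time. It can reach about a third in 30 minutes. With such a protein, you would begin with 2 minutes in a pre-chilled rotor and save the pellet for a gel.

Now look at our numbers. The protein is fully dissolved, and its transition begins at 52°C. That figure applies at the working concentration and salt level, which matters because both can shift it. Even at its warmest, the rotor is forty degrees below that point, and dissolved protein does not appreciably sediment in a spin like this.

So expect debris in the pellet and essentially all of your product in the liquid. Run the full 30 minutes and carry the supernatant forward.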